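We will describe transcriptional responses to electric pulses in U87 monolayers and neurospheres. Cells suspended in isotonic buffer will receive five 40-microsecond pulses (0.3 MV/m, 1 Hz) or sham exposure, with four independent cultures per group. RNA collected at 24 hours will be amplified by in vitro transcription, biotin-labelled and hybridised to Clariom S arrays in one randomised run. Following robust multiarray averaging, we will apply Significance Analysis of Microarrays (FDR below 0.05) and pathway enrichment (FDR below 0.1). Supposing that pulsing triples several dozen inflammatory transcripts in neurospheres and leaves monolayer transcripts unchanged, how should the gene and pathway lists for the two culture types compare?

We have two comparisons to draw, pulsed against sham in neurospheres and pulsed against sham in monolayers. A tripling is about 1.6 log2 units. If scatter between cultures is roughly 0.2 to 0.4 units, four cultures per group give a standard error on the difference of roughly 0.15 to 0.3. That is a strong signal, and having dozens of changed transcripts helps them clear the false discovery threshold.

Could amplification or hybridisation manufacture a response? Both favour some sequences over others, but we compare each transcript with itself using the same chemistry and probes, so those preferences largely cancel. To invent an inflammatory signature, a bias would have to track pulsing across independent cultures and fall on functionally related genes. One randomised run gives it little opportunity.

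Could the processing distort the lists? Robust multiarray averaging forces arrays onto a common distribution, which matters when much of the transcriptome moves in one direction. Several dozen genes among about twenty thousand will barely disturb it. Fold changes may be somewhat compressed, and transcripts near background may be missed, but well-expressed ones should survive. Our thresholds also allow an occasional false gene or marginal pathway, though scattered false calls are very unlikely to rival dozens of real changes concentrated in related gene sets. We should use the genes detectably expressed in that culture type as the enrichment background.

We therefore expect the neurosphere list to contain most of the several dozen inflammatory transcripts, upregulated by around threefold or somewhat less, with perhaps a few strays. Its pathway list should be led by inflammatory and cytokine signalling terms, many sharing the same genes. The monolayer gene list should be empty or nearly so, with no convincing pathway enrichment. That contrast would reflect the real difference in response at 24 hours.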